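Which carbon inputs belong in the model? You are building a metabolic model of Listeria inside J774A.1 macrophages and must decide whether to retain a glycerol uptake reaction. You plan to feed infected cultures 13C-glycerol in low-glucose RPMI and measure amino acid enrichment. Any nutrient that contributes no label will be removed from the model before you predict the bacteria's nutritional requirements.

**Problem.** That rule can delete a real pathway. In this infection, glycerol tracer accompanied by as little as 2.5 mM glucose leaves host and bacterial amino acids without label. The bacteria nevertheless can use glycerol, and do so when the medium lacks glucose. Every prediction from the pruned model would inherit the mistake.

**Meaning of a blank.** It shows that little of the supplied glycerol reached protein. The bacteria could still be consuming unlabelled glycerol produced by the macrophage. Inhibited host uptake and swamping by glucose carbon are both candidate explanations awaiting a test, so encode neither as a constraint.

**Procedure.**

1. Expand the macrophages for three days with glucose. Omitting it throughout culture harms them.
2. Directly before infection, exchange the medium for glucose-free RPMI supplemented with 20 mM [U-13C3]glycerol. This is the essential step, since low glucose is enough to give the blank.
3. Infect, and keep every subsequent wash and medium free of glucose.
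4. Track host viability during the incubation. The six-hour window is a working choice with no assurance of safety.
5. Harvest at six hours and separate bacterial protein from host protein.
6. Measure amino acid enrichment in each, correcting for natural 13C.

**What to expect.** The bacteria label clearly, with alanine on the order of 10% 13C excess and the host well below that. This is known from using the protocol, which was not paired with an otherwise identical glucose condition, so it supplies no numerical inhibition factor for your model.

**Using the result.** Bacterial incorporation in viable cultures supports an input of carbon from glycerol. Its size may be increased by the withdrawal, so do not transfer it to a model of glucose-fed cells. Retain the uptake reaction, leave its flux undetermined for glucose-fed conditions, and enter the new data as glycerol use in glucose-deprived hosts.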